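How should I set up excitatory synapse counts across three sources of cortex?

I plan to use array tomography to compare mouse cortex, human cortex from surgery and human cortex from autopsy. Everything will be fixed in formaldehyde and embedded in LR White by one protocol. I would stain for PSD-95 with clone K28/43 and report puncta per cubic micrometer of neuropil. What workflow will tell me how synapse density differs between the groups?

Best answer: Settle the antibody before you count. K28/43 labels synapses well in your first two materials, but in identically processed autopsy cortex it gives very sparse labeling with no specific signal. The cause is unknown. Your counts would suggest that nearly all excitatory synapses had vanished, although some sibling clones from the same immunization still label them.

1. Cut serial 70 nm sections of autopsy cortex and of known-good mouse or surgical cortex.
2. Stain them side by side with K28/43, an independent PSD-95 antibody and an antibody to synapsin.
3. Look for puncta that lie beside synapsin and usually span at least two sections. Disregard nuclear labeling and autofluorescent lipofuscin.
4. Compare the PSD-95 antibodies. Agreement at synapses in both tissues means you can keep your clone. If both fail in the autopsy material, examine preservation and processing before inferring synapse loss.
5. If only K28/43 fails, as you should expect, screen its siblings, archived ones included, on your own autopsy sections. K28/37, K28/74 and K28/77 work in autopsy cortex, and none is established as the best.

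Don't choose a replacement from its blots or conventional immunohistochemistry, which are poor guides to array tomography. With many candidates, prescreening on formaldehyde-fixed transfected cells in LR White is a better predictor. Expect about 60% of those passing to work on standard brain sections, at the cost of discarding a few useful clones. You can't count on that screen for autopsy tissue, however, so take these three straight to your sections.

It isn't established that working clones recover the densities seen in surgical tissue, so a remaining gap between your human groups need not be biological. All three siblings also label mouse and surgical cortex. Choose one that passes on your material and use it for every group.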